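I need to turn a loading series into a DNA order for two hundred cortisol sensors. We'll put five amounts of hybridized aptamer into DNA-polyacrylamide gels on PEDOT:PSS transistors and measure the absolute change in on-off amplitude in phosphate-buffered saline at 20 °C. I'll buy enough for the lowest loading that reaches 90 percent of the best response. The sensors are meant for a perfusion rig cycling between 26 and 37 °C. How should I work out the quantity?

The quantity depends on whether this aptamer gives a usable signal in the rig, and absolute changes at 20 °C can't tell you. Cortisol responses in these gels can invert on warming. In the one sequence with the complete pattern, there is also no significant signal at 25 to 30 °C, although solution binding persists.

Start with one loading and measure signed changes at about 21, 25 and 35 °C, plus 26, 30 and 37 °C for the rig. Use a near-saturating dose well above the solution dissociation constant. Trust the results when they repeat and both vehicle-only and nonspecific DNA controls are flat. Check silence by isothermal titration calorimetry at that temperature before blaming binding or adding DNA.

If the sign holds, compare loadings within one batch at rig temperatures and apply your 90 percent rule. Multiply the amount per device by two hundred, allowing for losses.

If it flips or vanishes, try a sign-stable aptamer, or a sensor thermostatted and calibrated at a responsive temperature. Neither is an established fix, so hold the order until a pilot works.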